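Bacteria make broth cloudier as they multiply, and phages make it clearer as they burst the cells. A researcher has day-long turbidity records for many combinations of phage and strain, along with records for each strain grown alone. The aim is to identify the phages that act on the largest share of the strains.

Let C(t) be control turbidity and I(t) infected turbidity. The fraction of area removed by time T is D(T) = ∫(C − I)dt / ∫C dt, with both integrals running from zero to T. Until the curves separate, the numerator is zero. Setting T at the control's plateau therefore makes any later lysis indistinguishable from resistance. To count hosts, fix T at 24 hours, a workable though unoptimised limit, and accept D above 0.2 where this exceeds control noise. Because D(24) cannot show when killing occurred, also report the earliest T at which D exceeds 0.2.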